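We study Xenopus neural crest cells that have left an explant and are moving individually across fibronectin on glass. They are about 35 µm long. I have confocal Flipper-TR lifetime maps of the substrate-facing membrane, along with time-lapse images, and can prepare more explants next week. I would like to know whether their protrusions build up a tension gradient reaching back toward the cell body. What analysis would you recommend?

Lifetime maps of cells on glass can contain two signals with different reaches. One is a high rim that fades within about 1–2 µm and occurs even at inactive edges. It probably appears because the optical section includes non-adhered membrane, which reads some 0.25 ns higher than adhered membrane. The other is driven by protrusion and declines almost linearly over at least 10 µm. Since it amounts to only about 0.2 ns, an edge-versus-centre comparison could answer yes on the strength of the rim alone.

I would proceed as follows.

1. Label protruding fronts and retracting rears from the time-lapse images, regardless of cell shape.
2. Give each pixel its distance d from the nearest edge, and average lifetime in 0.5 µm bins within each sector.
3. Pool the rear profiles and locate where they become flat. Exclude everything outside that distance at the front as well, beginning with 2–3 µm. This exclusion matters most.
4. For each front, fit τ(d) = a − G·d from the cutoff to 10–12 µm. Shorten the window if pooled profiles plateau, then hold it fixed.
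5. Report G. Values around 0.01–0.02 ns/µm are a guide for persistent movers, while weakly polarized cells may show little front–rear difference.

These windows come from profile shapes and have not been formally validated, so test them in your frog cells. The rear slope should be close to zero, and G should hardly move when you exclude another micrometre. Next week, arrest actin with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. A protrusion-driven slope should disappear while the rim remains.

Also image the upper membrane to measure the offset on your substrate. Very thin protrusions can blend both surfaces beyond the cutoff, so the correction remains approximate.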